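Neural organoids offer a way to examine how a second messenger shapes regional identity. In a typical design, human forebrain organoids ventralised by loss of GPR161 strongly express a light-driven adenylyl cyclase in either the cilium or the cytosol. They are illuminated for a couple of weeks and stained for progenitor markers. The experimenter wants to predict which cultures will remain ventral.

A quick prediction that the lit cytosolic cultures stay ventral would overestimate their ventral progenitors. Prolonged cAMP elevation suppresses this phenotype whether it comes from a ciliary cyclase, a cytosolic cyclase or forskolin. Expect both lit cyclase lines to become less ventral, and use the parental mutant as the ventral reference. Regard the cytosolic enzyme as an active treatment unless specificity has been demonstrated at your dose and duration. Evidence on relative potency is limited, so measure each line's dark-minus-light ventral fraction and compare those changes with a confidence interval.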